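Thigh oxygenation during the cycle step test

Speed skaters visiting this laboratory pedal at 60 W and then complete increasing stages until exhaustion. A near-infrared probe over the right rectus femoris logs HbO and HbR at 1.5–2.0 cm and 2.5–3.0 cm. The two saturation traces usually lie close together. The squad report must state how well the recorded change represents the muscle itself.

1. Record adipose thickness beneath the probe for every skater. The distance slope largely removes skin pigment, but even a lean skater's fat can dampen both traces together.
2. Derive HbT = HbO + HbR and SmO2 = 100 × HbO/HbT for each pair, because total hemoglobin can differ while saturation agrees.
3. Take the fall from 60 W to exhaustion, because merely starting to pedal can shift the resting reading.
4. Calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive value points to layering, as muscle is richer in hemoglobin than fat.
5. Plot and fit fall = a + b × thickness for each pair, giving b and its confidence interval. This is the main test, since fat desaturates less and should make b negative. Examine sex and fitness as alternative explanations. Few skaters or similar thicknesses make a flat slope inconclusive.
6. Label thickness-dependent falls "probably attenuated" and account for thickness in comparisons. If thickness is missing, write "fat contribution unknown." Overlapping traces show only that the choice of spacing mattered little.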